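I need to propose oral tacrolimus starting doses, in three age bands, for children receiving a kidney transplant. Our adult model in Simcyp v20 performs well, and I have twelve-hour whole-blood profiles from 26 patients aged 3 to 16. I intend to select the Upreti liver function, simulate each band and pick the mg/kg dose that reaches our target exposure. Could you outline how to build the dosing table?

Only about a fifth of absorbed tacrolimus escapes the gut wall, so exposure varies almost inversely with intestinal activity. In v20, Upreti comes with no intestinal CYP3A4 ontogeny, whereas Salem comes with a maturing curve. Default Upreti can overpredict AUC roughly twofold, which would halve your proposed doses. Settle the gut setting first.

1. Run both liver functions with each of three explicitly entered gut curves: maturing, flat and a copy of the hepatic Upreti parameters. Hold CYP3A5 ontogeny fixed.
2. Confirm the changes in exported abundances, gut availability (Fg) and clearance.
3. Calculate FE = predicted/observed for AUC, Cmax and trough. Choose a pairing with little age trend in FE and a low 10^mean(|log10 FE|), ideally 1.25 or less.
4. Simulate doses for each band with that pairing, and show how they shift under any that fit similarly.

Upreti in both organs may remove most of the AUC error, but support is thin and results differ between laboratories. Check it against your patients, especially their troughs, because underpredicting these would push your doses too high.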